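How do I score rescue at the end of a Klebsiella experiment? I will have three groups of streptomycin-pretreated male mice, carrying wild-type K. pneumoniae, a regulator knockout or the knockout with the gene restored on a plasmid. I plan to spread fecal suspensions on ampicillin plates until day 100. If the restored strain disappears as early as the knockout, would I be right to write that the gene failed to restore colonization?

No, that would show only that it failed to restore detectable shedding. In this model, a strain can still be in the gut two to three months after it vanishes from feces. A fecal-negative complemented mutant can have loads like the wild type's in the proximal intestine and colon, around 10 to 100 times the nominal fecal detection limit. Intermittent shedding, local reservoirs and undersized fecal samples are possible reasons, none of them tested.

Here is what to do.

1. Keep all three groups to day 100, especially the mice with blank plates. Necropsy gives one time point, so everyone needs the same one.
2. Collect fresh feces that day. After euthanasia, empty the proximal intestine, ileum, cecum and colon into separate preweighed tubes, using clean tools for each. Mutants can persist mostly in the lower gut, so one site will not do.
3. Weigh the contents, homogenize in a known volume and plate dilutions on your fecal medium, such as LB with 100 µg/mL ampicillin.
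4. If that selection depends on the plasmid, plate for a chromosomal marker too. Otherwise, cells that have lost the plasmid will appear to be gone. Confirm the identity of recovered colonies.
5. Calculate CFU per gram as colonies × fold dilution × suspension volume ÷ (volume plated × sample mass in grams). Substitute one colony at the least dilute plating to obtain the detection limit.
6. For every strain and segment, give the loads, limits and fraction of mice positive. Describe mice with no growth anywhere as undetected at those sites and limits.

Then present shedding duration, internal load and location as three results. If the restored strain leaves the feces early but resembles the wild type inside while the knockout does not, report internal rescue with incomplete rescue of shedding.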